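When does a tidy summary hide missing information? In bacteria with extremely skewed DNA composition, genomes assembled from short fragments can lack entire gene clusters, possibly because those regions are poorly sampled or repetitive. Longer raw reads reveal them.

Even ordinary bacterial drafts can look nearly complete while missing many transfer RNA genes, which sit in repeats too long for short reads to bridge. Both summaries conceal selective losses.

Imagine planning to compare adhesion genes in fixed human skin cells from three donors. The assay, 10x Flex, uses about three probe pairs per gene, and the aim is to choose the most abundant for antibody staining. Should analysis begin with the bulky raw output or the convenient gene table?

The table merges measurements made through different sequences, and merging hides any that consistently come up short. Weak probes here resemble the lost stretches of genome, in pattern though not mechanism. A gene served by one good probe could appear a third as abundant as an equal served by three, and lose its place in the experiment.

Begin with the raw output. A gene's Flex probes can differ more than a hundredfold, for reasons not yet established, so its total may be essentially one probe's work. Examine each probe's mean across real cells. Then consider setting aside those below a fifth of their gene's strongest and averaging the others. That adjustment remains unproven, so favour a candidate that leads under both calculations.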